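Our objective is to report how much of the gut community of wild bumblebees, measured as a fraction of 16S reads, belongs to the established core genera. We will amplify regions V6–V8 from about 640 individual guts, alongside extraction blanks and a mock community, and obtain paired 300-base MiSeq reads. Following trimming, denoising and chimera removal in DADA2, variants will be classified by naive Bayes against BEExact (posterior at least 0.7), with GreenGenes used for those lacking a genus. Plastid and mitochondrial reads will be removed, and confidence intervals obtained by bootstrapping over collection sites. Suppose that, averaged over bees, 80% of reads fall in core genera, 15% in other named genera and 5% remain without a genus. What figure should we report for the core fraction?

It helps to follow a core bacterium's 16S gene from the gut to your table. Once the bee is frozen or preserved, growth stops, and the gene simply waits for extraction. Its chance of being read then depends on how readily its cell lyses, how many copies that cell carries and how well the primers match. Those effects can separate read fractions from cell fractions, but you have defined your quantity as reads, and the mock community will reveal any gross distortion. A V6–V8 amplicon of roughly 450–500 bases is also short enough for your paired reads to merge with sensible trimming.

At classification, the sequence could miss its proper genus and land among the unnamed reads. BEExact is built for bee-associated bacteria, so the established core genera are the least likely to suffer this. Even if every unnamed read were core, your figure would rise only to 85%, and the real shift is probably much smaller.

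I would report 80% as the mean per-bee fraction of 16S reads assigned to core genera after plastid and mitochondrial removal, with your site-bootstrap confidence interval. Give the 15% in other genera and the 5% unassigned alongside it. Keep the unassigned reads in the denominator, since dropping them gives about 84% and assumes that they resemble the named reads.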